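To inventory the diatom genus Pseudo-nitzschia in seawater, ecologists amplify DNA with primers meant for that genus and count the product sizes. In the Arctic, a diatom from another genus matches the primers and gives a plausible product, so the inventory gains a false species.

Worm geneticists use the rab-3 promoter to confine gene silencing to neurons. As adults age, it can become active in the intestine too, so a lifespan effect assigned to neurons might originate in the gut.

Both tools earned their reputation in one setting and take in extra populations in another.

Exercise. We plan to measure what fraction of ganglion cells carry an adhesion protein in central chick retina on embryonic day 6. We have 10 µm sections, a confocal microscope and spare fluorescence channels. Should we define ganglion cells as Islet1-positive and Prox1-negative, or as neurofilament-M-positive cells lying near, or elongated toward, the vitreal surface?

Solution. The denominator rests on a label's exclusivity, which can fail with age as well as place. Here the troublesome age is youth: neurofilament-M, like RA4, transiently marks precursors of all retinal neuron classes. They enter the count as the foreign diatom does, and their properties get credited to ganglion cells as the gut's may be to neurons. If they lack the adhesion protein, the fraction comes out too low. Shape and position are no filter, since amacrine and horizontal precursors also travel vitreally.

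Choose the first definition. Start with anti-Islet1 at 1:50 and anti-Prox1 at 1:5,000, and score thin confocal planes across the whole retinal thickness. By day 6, early cholinergic amacrine cells are also Islet1-positive and Prox1-negative, so use a spare channel to exclude cells expressing choline acetyltransferase, or cross-check with Brn3a.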